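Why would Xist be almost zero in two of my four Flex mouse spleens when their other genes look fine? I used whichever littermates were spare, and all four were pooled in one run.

Those two mice are most likely male. Xist is strongly expressed from the inactive X chromosome in female cells and is essentially off in males, so spare littermates could easily give you this split with everything else looking normal.

To confirm it, sum the counts per mouse for Ddx3y, Eif2s3y, Kdm5d and Uty, using whichever are in your probe set. Totals are more reliable than individual cells because these genes are often missed.

- If the two low-Xist spleens express Y genes and the other two barely do, you have two males and two females, and nothing needs repeating.
- If that contradicts the colony records, check the animal IDs, tube labels and probe barcode assignments in your Cell Ranger configuration. A Y-specific PCR on leftover tissue or ear clips will settle any doubt.

A few stray Xist counts in males are expected in a pooled run, from background or occasional misassigned molecules.

Add sex to your metadata and see how it lines up with your experimental groups. If each group has one of each, you can include it as a covariate, though four mice give little power. If both males are in one group, sex and treatment can't be separated, even by dropping Xist and the Y genes, and you would need additional sex-matched animals for that comparison.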